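Dear colleague,

A fading primer band can fool you into thinking that a DNA cleanup has worked. If the polymerase Dpo4 remains in the cooled digestion mixture, it extends leftover primers into double-stranded dimers, which the cleanup enzyme cannot digest. Whatever stays active in a tube can manufacture things that you never put there.

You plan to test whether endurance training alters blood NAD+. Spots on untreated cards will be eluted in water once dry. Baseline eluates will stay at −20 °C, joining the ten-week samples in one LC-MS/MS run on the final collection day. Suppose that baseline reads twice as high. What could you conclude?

Only your baseline waits among potentially active ingredients, so only it has time to accumulate products. Surviving blood enzymes probably act as your polymerase, with NAD+ as their dimer. You could announce that training halves NAD+ when it does nothing.

The direction has to be learned: NAD+ falls on cards, but can climb about 1.5- to 2.7-fold in water eluates, even at −20 °C. Such readings can neither demonstrate a training effect nor exclude deficiency at baseline.

Please collect on guanidinium-coated cards, or bring every eluate to 67% acetonitrile by adding two volumes before freezing. Beforehand, check with several donors that ten-week values stay within 85–115% of fresh ones.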